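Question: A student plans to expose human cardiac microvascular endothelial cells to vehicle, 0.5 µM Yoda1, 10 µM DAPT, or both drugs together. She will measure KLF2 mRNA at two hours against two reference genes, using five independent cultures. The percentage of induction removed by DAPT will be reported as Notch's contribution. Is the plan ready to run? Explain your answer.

Model answer: The design equates the effect of one treatment with the role of its intended target. Whenever a treatment also reaches something else that promotes the outcome, that role is overestimated. Clodronate liposomes injected into a mouse's abdominal cavity illustrate this: they kill liver macrophages as well as local ones, so the local cells can be credited with the work of both.

Here the intended target is γ-secretase, and the other contributor is the calcium influx that starts the whole response. A smaller influx could lower KLF2 induction even if Notch had no part in it.

The plan is therefore incomplete. Under these conditions DAPT diminishes Yoda1-evoked calcium entry by around 30%, making a loss of a quarter or a third of the response inconclusive.

She should record fura-2 responses in parallel wells with identical doses and timing, integrating over a fixed window that includes the sustained phase. She cannot simply subtract the percentage of calcium lost, because transcription need not follow calcium linearly. She should also cross Yoda1 with 5 µM GI254023X, an ADAM10 inhibitor with no detectable effect on entry, and confirm suppressed Notch1 cleavage at 30 minutes. She can infer pathway dependence if KLF2 induction falls in that arm too.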